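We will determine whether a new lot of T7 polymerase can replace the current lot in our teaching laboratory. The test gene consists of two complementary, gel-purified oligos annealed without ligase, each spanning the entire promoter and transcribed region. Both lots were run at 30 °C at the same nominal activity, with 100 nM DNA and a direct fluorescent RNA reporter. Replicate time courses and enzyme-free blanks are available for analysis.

Unligated assemblies need special interpretation when a strand break lies inside the promoter, since a non-template nick at −12 slows transcription markedly compared with a template nick. Here each oligo spans the whole gene, so there is no nick and the standard analysis applies.

We will subtract blanks, fit each trace's early linear region, and divide the new lot's mean slope by the current lot's. Saturated readings will be excluded. We will accept the lot if the confidence interval for that ratio lies within our usual tolerance.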